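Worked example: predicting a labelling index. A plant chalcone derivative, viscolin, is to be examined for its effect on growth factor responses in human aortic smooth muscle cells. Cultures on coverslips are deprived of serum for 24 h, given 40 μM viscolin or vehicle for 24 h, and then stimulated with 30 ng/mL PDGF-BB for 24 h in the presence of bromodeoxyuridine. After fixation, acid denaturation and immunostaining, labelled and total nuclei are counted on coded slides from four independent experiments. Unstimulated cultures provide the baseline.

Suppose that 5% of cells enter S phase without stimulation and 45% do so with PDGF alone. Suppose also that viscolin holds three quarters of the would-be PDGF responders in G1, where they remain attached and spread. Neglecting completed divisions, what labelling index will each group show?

The viscolin cultures spend 48 hours in 40 μM compound after a day of serum deprivation, so it is reasonable to ask whether reduced labelling could reflect cell death instead of arrest.

The labelling index is a fraction of the nuclei still on the coverslip. Losing cells at random would thin the culture without changing that fraction. For cell loss alone to produce the fall expected here, roughly a third of the whole culture would have to disappear, all from among the cells destined to label, and that would show in the total nuclear counts. Dying cells that stayed attached could dilute the index, but these usually round up and develop condensed nuclei. In this example the inhibited cells are held in G1 and remain attached and spread. They stay in the denominator, and no correction for death is needed.

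Consider 100 cells. Without stimulation, 5 enter S phase and incorporate bromodeoxyuridine. With PDGF, 45 do so, which means that 40 are responding to the growth factor. Viscolin holds three quarters of these, or 30 cells, in G1. The remaining 10 responders are labelled, along with the 5 that would have entered S phase anyway, taking basal entry as unaffected. Because completed divisions are neglected, the total stays at 100.

**The expected labelling indices are 5% for unstimulated cultures, 45% for PDGF with vehicle, and 15% for PDGF with viscolin.**

The raw index falls by two thirds, from 45% to 15%. Subtracting the baseline recovers the inhibition of the PDGF response itself: (45 − 15)/(45 − 5) = 75%.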